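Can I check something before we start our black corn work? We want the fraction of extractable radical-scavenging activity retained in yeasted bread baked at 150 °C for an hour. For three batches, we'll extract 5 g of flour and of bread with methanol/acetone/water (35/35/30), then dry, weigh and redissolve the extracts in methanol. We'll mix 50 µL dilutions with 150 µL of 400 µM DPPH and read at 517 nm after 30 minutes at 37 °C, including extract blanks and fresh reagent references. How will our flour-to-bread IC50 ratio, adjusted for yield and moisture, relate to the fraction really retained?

Black corn anthocyanins absorb near 517 nm, so their colour could mask DPPH bleaching, particularly in the flour, but your extract blanks subtract that when matched to each dilution. The absolute IC50 also depends on DPPH concentration, time and temperature. Flour and bread share those conditions, so their effects largely cancel, and the reagent references cover spontaneous fading.

Activity per gram of dry sample is proportional to extract yield divided by IC50. Retention is therefore (flour IC50 / bread IC50) × (bread yield / flour yield), with both yields on a dry basis. If other ingredients add appreciable dry matter, express the bread yield per gram of flour used. Baking destroys some antioxidants while releasing bound phenolics and forming Maillard products, and all of those changes properly count towards the extractable activity you want to measure.

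Your adjusted ratio should be a good estimate of the net fraction of extractable DPPH-scavenging activity retained. Calculate it for each batch and report the mean and spread.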